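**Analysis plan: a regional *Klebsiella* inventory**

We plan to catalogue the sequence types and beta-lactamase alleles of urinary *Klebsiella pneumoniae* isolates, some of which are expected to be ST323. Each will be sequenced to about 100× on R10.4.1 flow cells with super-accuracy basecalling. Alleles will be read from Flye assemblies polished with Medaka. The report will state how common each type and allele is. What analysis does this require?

Standard database matching is sufficient. A second SNP caller is needed when absence from Clair3's output is taken to mean reference, because in ST323 nanopore reads `--haploid_precise` silently removes some true SNPs labelled heterozygous. A transmission study based on mapping would need that check, along with validation for the species and assembly comparisons for borderline clusters.

Our alleles come directly from polished assemblies, so Clair3's filter never touches them. We will query the MLST and beta-lactamase databases, apply routine assembly quality control and report the frequencies.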